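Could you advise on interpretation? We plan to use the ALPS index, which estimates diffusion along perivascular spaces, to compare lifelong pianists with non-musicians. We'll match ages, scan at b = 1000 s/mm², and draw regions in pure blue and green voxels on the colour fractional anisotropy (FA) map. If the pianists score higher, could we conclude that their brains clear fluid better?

Not yet, because your score has more than one input. Whenever an incidental trait lifts a measure, the group richer in that trait seems richer in the property being measured. Microscopists probably meet this when a protein becomes more abundant: its image gets less noisy, so it correlates better with a membrane marker without having moved.

Your extra input is nerve fibres running left to right. They raise diffusivity along that axis, which is the numerator of ALPS. If pianists have more of them, wiring would pass for clearance.

These fibres inflate the index even in pure blue or green voxels with normal FA, since colour shows only the dominant direction. Divide the middle tensor eigenvalue by the smallest (λ2/λ3), and black out voxels above about 1.8 on a copy of the map. Place regions on that copy, blind to group, and report both indices. A gap that shrinks may partly reflect fibre architecture, and even one that survives wouldn't prove better clearance.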